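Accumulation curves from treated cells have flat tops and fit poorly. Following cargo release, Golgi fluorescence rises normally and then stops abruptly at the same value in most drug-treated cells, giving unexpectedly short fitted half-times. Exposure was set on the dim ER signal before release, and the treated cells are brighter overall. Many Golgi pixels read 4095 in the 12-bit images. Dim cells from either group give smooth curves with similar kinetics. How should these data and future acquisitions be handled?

The flat tops are detector saturation. A 12-bit image cannot record above 4095, so the brighter treated cells hit the ceiling early and the fit mistakes that for a plateau, shortening the half-time. These curves are not evidence of faster transport, and the dim cells suggest little or no drug effect at that expression level.

For the existing data, I would do the following:

- Count saturated Golgi pixels in every raw frame, and fit only cells that remain unclipped throughout. Apply the same rule to both groups and report how many you exclude.
- Compare cells with matched pre-release ER brightness, since exclusion removes more treated cells and expression can itself affect kinetics.
- Use frames before clipping to compare onset times, or early slopes normalised to starting fluorescence. They will not give reliable half-times without a plateau.
- If the peripheral ER stays in range, use its decay as an independent measure of ER exit.

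Do not rescale the images or drop just the saturated pixels, because the lost intensity cannot be recovered and dropping them biases the mean. If few matched cells remain, repeat the experiment.

For new acquisitions, set exposure on the Golgi peak:

- Run a pilot release in treated cells and put the brightest Golgi at about 2000 to 3000 counts. The signal can rise severalfold as cargo concentrates, so the starting ER should look dim.
- Reduce illumination or exposure, which also limits bleaching, then keep the settings identical across groups and time points.
- If the ER becomes too noisy, use a 16-bit camera mode with greater dynamic range, or take a short and a long exposure at each time point. Simply saving as 16-bit will not help.
- Check the first movie with a saturation indicator before continuing.

Plot background-subtracted Golgi signal as a fraction of whole-cell fluorescence, using unclipped images. It is also worth imaging untransfected, treated cells to see whether the extra brightness comes from the drug or autofluorescence.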